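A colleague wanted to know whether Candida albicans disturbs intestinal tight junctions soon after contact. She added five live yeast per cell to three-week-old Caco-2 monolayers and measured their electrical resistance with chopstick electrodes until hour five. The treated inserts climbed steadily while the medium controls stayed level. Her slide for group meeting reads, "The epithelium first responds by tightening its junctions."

The slide should say that resistance rose and junction status is undetermined. Even harmless yeast raise resistance for roughly six hours, possibly by accumulating on the monolayer, and this can conceal opening junctions.

She should repeat the exposure with 1 mg/mL apical Lucifer Yellow, reading basal fluorescence at the outset and hourly for seven hours or longer. She should then express the treated wells' fluorescence gain as a percentage of the controls' gain. A result reliably under 100 would support her claim, whereas one reliably over 100 would reveal leakage.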